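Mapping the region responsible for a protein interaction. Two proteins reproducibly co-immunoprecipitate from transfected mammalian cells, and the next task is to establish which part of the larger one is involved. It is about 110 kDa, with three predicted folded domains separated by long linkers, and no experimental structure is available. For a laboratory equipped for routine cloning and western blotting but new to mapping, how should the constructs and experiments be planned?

Start with six constructs: the full-length protein, each of the three domains alone, domains one and two together, and domains two and three together. Single domains test what is sufficient, while the pairs retain the linkers and reveal binding that needs neighbouring domains.

Choose boundaries using AlphaFold and an alignment of homologues. Cut in poorly conserved, disordered sequence about 5 to 10 residues beyond each domain, avoiding predicted helices and strands. Note conserved patches in the linkers and tails, since these often carry binding motifs, and make sure the set covers every residue. Use the same vector and tag position throughout. GFP is convenient because it makes small fragments easier to express and detect.

Keep the lysis and wash conditions that already work. A 6 cm dish of HEK293T cells with 2 to 3 µg of total DNA, harvested at 24 to 48 hours, is usually enough per sample. Check expression first and adjust plasmid amounts to give similar levels. Then pull down the fragments and blot for the partner, with full-length protein and tag alone as controls. Load 2 to 5% input, use a gradient gel to cover the size range, and compare partner signal with recovered bait over three experiments. Nanobody beads avoid the antibody bands at 25 and 50 kDa that can hide fragments.

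If one domain binds, delete it from the full-length protein to test whether it is necessary. If only a pair binds, test its linker alone. If everything binds, suspect stickiness and reverse the pull-down. Treat negatives cautiously, because a fragment may misfold or end up in the wrong compartment. Where isolated domains express poorly, use internal deletions instead.

Finish by mutating conserved surface residues, or making alanine blocks of three to five residues in a linker. The goal is a full-length mutant that expresses and localises normally but loses binding. Allow two to three months, and use purified proteins if you need to show that the contact is direct.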